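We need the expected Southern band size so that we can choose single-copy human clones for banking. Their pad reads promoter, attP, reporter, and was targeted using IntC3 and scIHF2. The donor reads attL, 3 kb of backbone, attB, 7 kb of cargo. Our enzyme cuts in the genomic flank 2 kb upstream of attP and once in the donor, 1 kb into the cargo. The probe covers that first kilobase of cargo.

The usual calculation opens the donor at attB and predicts 2 + 1 = 3 kb, but that could reject properly targeted clones. Given both sites, IntC3 preferentially recombines attP with attL, without first removing the backbone.

Swapping arms gives POP′ × BOP′ → POP′ + BOP′, so attP and attL bound the insert. Following the circle from attL yields promoter, attP, backbone, attB, cargo, attL, reporter. The backbone therefore lies inside the probed fragment:

Band = upstream distance + backbone + cargo before the cut = 2 + 3 + 1 = 6 kb.

Expect one 6 kb band, and investigate extra bands as possible additional copies. Entry through attB and entry of a backbone-free circle would each give 3 kb. Keep both possibilities open, since the preference has not been established across loci.

Before banking, test the promoter and the reporter each against backbone and cargo primers. The attL product gives short promoter–backbone and cargo–reporter amplicons. Subclone positives, sequence both junctions and confirm internal order by PCR, then judge each blot against that clone's verified map.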